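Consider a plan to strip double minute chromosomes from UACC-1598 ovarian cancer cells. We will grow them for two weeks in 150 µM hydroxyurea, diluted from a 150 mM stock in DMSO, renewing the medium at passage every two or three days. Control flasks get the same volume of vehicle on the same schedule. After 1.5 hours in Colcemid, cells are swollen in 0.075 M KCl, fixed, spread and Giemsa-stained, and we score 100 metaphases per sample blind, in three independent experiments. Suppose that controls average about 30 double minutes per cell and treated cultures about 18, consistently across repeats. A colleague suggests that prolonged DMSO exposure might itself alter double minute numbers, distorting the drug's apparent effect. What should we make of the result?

We should conclude that hydroxyurea reduced the double minute count by about 40%, from roughly 30 to 18 per metaphase, over two weeks.

The solvent cannot reasonably account for this. Diluting a 150 mM stock to 150 µM gives 0.1% DMSO, which cultured cancer cells generally tolerate well. More importantly, our controls receive the same concentration for the same time, so any effect of DMSO itself is already included in their average of 30. To distort the comparison, it would have to interact strongly with hydroxyurea, and we have no reason to expect that at this dose.

Blind scoring and agreement across three independent experiments make observer bias or an odd flask unlikely. The direction also makes biological sense, since double minutes lack centromeres, and replication stress favours their capture in micronuclei and loss from the cell.

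We will report the mean and spread for each condition, using the three experiments as our replicates, and describe the result as partial depletion of double minutes by hydroxyurea relative to vehicle.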